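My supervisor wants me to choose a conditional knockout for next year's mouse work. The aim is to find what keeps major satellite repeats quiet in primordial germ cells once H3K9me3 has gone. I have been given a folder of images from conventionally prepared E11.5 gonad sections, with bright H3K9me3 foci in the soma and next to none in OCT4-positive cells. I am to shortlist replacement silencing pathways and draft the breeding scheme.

My whole shortlist depends on H3K9me3 really being gone, and these images cannot tell me that. Ordinary fixation can hide the mark specifically in E11.5 germ cells, leaving the soma reassuringly bright. I could spend a year breeding mice to find a replacement for something that never left.

So I will restain first. I will wash fresh cryosections in PBS and fix them a second time, for 30 minutes at 37 °C, taking 4% paraformaldehyde as the natural choice. Then I will rinse, block and add antibodies against H3K9me3 and OCT4. I see no reason to try retrieval when added fixation is what protects the signal. The evidence for that is modest, so a sister slide will get ten minutes at room temperature.

I will also dry down nuclear spreads from unfixed gonads and compare germ cell and somatic pericentric intensities under the same settings. Only absence in both preparations would justify searching for a substitute. If the mark is just somewhat reduced, as I expect, the H3K9me3 pathway itself stays on my list.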